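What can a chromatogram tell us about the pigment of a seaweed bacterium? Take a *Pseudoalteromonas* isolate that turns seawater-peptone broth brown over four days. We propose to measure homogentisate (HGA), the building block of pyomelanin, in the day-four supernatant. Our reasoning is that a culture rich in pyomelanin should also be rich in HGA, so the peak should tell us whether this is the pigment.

Free HGA equals everything released minus everything since lost, whereas pigment accumulates. Zero HGA therefore fits both no production and complete loss. The latter happens in *Aeromonas media* WS shaken in LB at 30°C, where HGA peaks on day one and is undetectable on day two, before darkening ends. Should this isolate behave similarly, day four would mislead us. Separating the possibilities requires earlier observations. Collect supernatant every 6 to 12 h from before colour develops, acidifying and freezing it immediately. Analyse the first coloured and final samples. If both lack HGA, verify recovery of added HGA and analyse the remainder.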